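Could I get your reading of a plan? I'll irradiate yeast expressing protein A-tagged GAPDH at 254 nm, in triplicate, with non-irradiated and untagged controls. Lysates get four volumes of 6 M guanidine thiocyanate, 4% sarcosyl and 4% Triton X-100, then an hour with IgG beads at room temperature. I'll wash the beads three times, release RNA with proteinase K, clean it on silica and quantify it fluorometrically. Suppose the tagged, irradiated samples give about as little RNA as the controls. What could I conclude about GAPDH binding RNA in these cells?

Our fluorometer reports RNA that stayed on the beads, which requires both a crosslink to GAPDH and a folded protein A tag gripping folded IgG. So let's work out what the beads are sitting in. Four volumes of 6 M guanidine thiocyanate plus one of lysate gives 4.8 M, with 3.2% of each detergent.

That is strongly denaturing. The covalent crosslink survives, but the protein A–IgG interaction will not, and we would need to dilute the guanidine many times over to restore it. The tag might refold afterwards, but our capture happens in the denaturant, so GAPDH and its RNA leave with the supernatant.

If GAPDH bound no RNA, we would see background in every tube. If it bound plenty, we would see the same thing, and neither control separates those cases.

We could therefore conclude nothing about RNA binding, because failed capture is the expected result. We should capture in a compatible buffer, such as one with Triton and roughly 0.15–0.5 M NaCl, then wash with high salt. Alternatively, we could use a His tag with nickel beads in guanidine hydrochloride. Before interpreting a negative, we should blot input, unbound and bead fractions for GAPDH and recover RNA with a known RNA-binding protein.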